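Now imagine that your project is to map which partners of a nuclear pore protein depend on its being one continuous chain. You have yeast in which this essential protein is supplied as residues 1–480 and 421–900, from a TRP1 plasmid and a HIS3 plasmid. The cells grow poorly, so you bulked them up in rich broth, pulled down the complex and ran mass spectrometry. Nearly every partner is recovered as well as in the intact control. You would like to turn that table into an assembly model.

Before you draw anything, ask which protein those partners were holding on to. You assumed that living cells must have kept both pieces. But look at the sixty shared residues. Recombination there could rebuild the gene, and those cells could drop a plasmid and race ahead. Even one night in broth may give you intact protein, so contacts that the split disrupts would appear preserved.

So grow the cells again from a selectively maintained stock, and leave out tryptophan and histidine at every stage. That means the plate, the starter, the preculture and especially the big final flask, where you will be tempted to cheat. Use glucose at 30°C, measure the doubling time, and multiply it by the number of doublings you need. Harvest in log phase, with a doubly marked intact control grown the same way.

The evidence for this reversion is thin, and selection cannot remove recombinants that keep both markers. So blot each lysate with antibodies against both pieces, and throw out any with a full-length band. Build your model from the pull-downs that pass.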